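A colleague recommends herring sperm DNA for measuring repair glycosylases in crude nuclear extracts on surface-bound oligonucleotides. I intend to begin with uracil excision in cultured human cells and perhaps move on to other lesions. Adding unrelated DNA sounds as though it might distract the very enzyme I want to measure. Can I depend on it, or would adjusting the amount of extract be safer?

For uracil glycosylase in HepG2 extract, you can depend on it. Without competitor, the extract blocks the reaction. Small loads give weak, variable cleavage, and loads above about 0.5 µg give less, so adjusting the amount solves nothing. Your purified standards would look normal throughout.

In wells coated with 100 µl of 0.5 nM oligonucleotide, 1 µg/ml herring sperm DNA greatly increases the extract signal and does not inhibit purified UDG. Activity then tracks load to at least 4 µg for HepG2 and 10 µg for blood mononuclear cells. Alkyladenine glycosylase also responds proportionally to at least 10 µg with competitor.

A different enzyme or cell type might not need it, and some repair assays using under about 0.5 µg manage without. For each new combination, run loads from below 0.5 µg to your maximum, with and without competitor, on one plate with purified enzyme and lesion-free controls. Keep it if specific cleavage rises and the standards stay put, and pick a proportional load. For your first uracil assay, plan on 1 µg/ml in samples and standards alike.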